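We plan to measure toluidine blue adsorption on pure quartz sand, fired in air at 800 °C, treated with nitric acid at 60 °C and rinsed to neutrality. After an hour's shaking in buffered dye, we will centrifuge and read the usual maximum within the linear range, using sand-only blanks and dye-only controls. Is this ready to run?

An acid-treated solid soaking in the liquid to be measured raises the question of whether it releases something that hides the target. Nitric-oxidized biochar can do so even after washing. Its fragments apparently bind dye and shift the band about 35 nm, probably inflating adsorption in a way that blanks cannot correct.

That requires a carbon framework for the acid to break into soluble pieces. Quartz has none, and firing in air burns off organic coatings, so your sand has no source of those fragments.

Run it as planned. Subtract the blank, convert absorbances to concentrations, and calculate percent adsorption as 100 × (C0 − Cf)/C0, where C0 is the control concentration and Cf is the residual concentration.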